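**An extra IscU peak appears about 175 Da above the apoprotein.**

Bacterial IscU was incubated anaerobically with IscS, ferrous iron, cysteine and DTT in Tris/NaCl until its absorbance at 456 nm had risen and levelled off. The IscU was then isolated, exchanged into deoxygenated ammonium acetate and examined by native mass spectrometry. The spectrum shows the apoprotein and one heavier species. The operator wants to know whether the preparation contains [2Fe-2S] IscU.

Keep the ammonium acetate and assign the peak as usual. Acetate causes trouble when IscS must drive assembly in the spray solution, because it inhibits that reaction. Such experiments need ammonium formate and an optical activity check. Here, assembly finished in Tris/NaCl before the protein met acetate, and only a mass is required. An addition of roughly 174–176 Da is consistent with one [2Fe-2S] cluster and agrees with the absorbance rise. If you need confirmation, prepare the sample with iron-57 and look for a further shift of about 2 Da.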